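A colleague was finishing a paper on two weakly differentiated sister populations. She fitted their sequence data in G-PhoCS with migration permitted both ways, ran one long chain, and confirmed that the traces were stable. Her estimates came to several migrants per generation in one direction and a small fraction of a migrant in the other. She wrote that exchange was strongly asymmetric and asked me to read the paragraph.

The detail that matters is "several migrants per generation." Beyond about one, G-PhoCS may give different magnitudes and opposing directions on identical data, probably because the populations are nearly panmictic. Her stable traces could reflect just one of several competing explanations, so neither estimate is secure.

I asked for a minimum of three independently seeded chains, each converted by Nm(A to B) = M(A to B) × θ(B) / 4, using the mutation-scaled rate and recipient size. All belong in the paper, unpooled if they differ.

To keep the word "asymmetric," she needs agreement among those chains and support from simulations matching her population sizes, split time and samples. These should cover unidirectional and symmetric migration at low through high Nm, analysed repeatedly with her settings. They must recover real asymmetry and avoid creating it. They also test whether the approximate threshold, which has a narrow evidence base, applies to her data.

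Meanwhile, I suggested reporting high gene flow, corroborated by the weak differentiation, with no claim about its exact amount or direction.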